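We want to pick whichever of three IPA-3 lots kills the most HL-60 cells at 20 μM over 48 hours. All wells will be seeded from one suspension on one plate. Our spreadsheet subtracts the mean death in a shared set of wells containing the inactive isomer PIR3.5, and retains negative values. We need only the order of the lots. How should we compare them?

Best answer: Cell density can change IPA-3 uptake, but your common suspension takes care of that. What catches my eye is the subtraction, since a control that produces the outcome itself makes treatments look weaker. Mice carrying one conditional Atf4 allele already lack the protein before deletion, so deleting the gene seems to do nothing. Similarly, PIR3.5 kills most HL-60 cells under your conditions, far more than IPA-3.

That matters when the size or sign of the difference carries the conclusion. You are taking the same number from all three lots, which changes neither their order nor the gaps between them.

Use the spreadsheet as it stands. Average replicate wells, compare the lots by ordinary analysis of variance, and choose the highest score, even if it is merely the least negative.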